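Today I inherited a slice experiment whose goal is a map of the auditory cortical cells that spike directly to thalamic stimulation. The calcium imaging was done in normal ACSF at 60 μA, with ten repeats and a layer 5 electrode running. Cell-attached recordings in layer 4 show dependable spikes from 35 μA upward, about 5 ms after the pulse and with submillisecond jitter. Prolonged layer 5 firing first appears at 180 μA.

I would distrust a modest stimulus if network bursts, or UP states, began below the current needed for direct spikes. Avoiding them would then cost me the targets too, and I would need strong input in high-divalent ACSF. In this slice, however, tightly timed spikes begin at about a fifth of the burst threshold, and 60 μA sits comfortably between the two. I can use the movies as they are. I will average the repeats and mark cells whose ΔF/F clears three baseline standard deviations across about 130 ms.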